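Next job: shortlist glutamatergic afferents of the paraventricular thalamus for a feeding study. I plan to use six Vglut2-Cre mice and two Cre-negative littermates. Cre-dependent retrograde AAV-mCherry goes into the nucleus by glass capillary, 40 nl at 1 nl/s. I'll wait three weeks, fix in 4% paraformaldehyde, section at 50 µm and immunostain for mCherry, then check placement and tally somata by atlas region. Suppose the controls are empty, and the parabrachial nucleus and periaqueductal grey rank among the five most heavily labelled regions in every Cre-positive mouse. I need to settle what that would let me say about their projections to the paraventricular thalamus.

I'm borrowing a tool developed on long-range projections in mouse brain. It relies on axons that take up the capsid, time for transport and expression, and an injection confined to the target. Adult mice and three weeks suit it. Uptake varies between pathways, so I could miss an input or misorder my list, but that bias cannot create a projection where I see labelled somata.

Confinement deserves more thought, because the paraventricular thalamus is small and sits just beneath the third ventricle. Could I be labelling inputs to the habenula or mediodorsal thalamus, or leaking virus towards the aqueduct? A slow 40 nl injection should stay fairly local, and I'm checking placement. Spill would have to supply most of the label in both regions in all six mice, which seems unlikely with well-centred injections. Both regions also lie far beyond direct spread through tissue.

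Could expression be independent of Cre? Leak sufficient to produce top-ranking regions would show in my immunostained littermates, and they are empty. Because I deliver the reporter virally, it also reflects Cre activity during the experiment, so transient developmental expression isn't a concern.

With placement confirmed, I could say that Vglut2-expressing, presumptively glutamatergic neurons in the parabrachial nucleus and periaqueductal grey project to the paraventricular thalamus, and are consistently among its most heavily labelled sources with this tracer. Both belong on my shortlist. Their synaptic strength and role in feeding are questions for the next study.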